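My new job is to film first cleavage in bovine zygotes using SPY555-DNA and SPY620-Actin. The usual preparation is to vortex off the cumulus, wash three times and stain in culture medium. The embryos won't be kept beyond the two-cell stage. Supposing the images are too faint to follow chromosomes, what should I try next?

These cells would still be wrapped in a coat during staining. I'd tend to dismiss a porous layer, but permeability doesn't prove that labeling is unaffected.

The layer here is the zona. In mouse zygotes, removing it with acid Tyrode's reportedly boosts both dyes greatly, though nobody knows why. Cattle may differ, but turning up the laser first could disturb division while leaving an easier gain untried.

So I'll test removal before more light or dye. I'll watch a few zygotes in acid Tyrode's, retrieve them if and when the zona dissolves, and wash immediately. An enzyme might be needed, but might not give the same benefit. I'll stain them beside intact siblings, compare at identical, unsaturated settings, and check cleavage. If they're brighter and divide normally, I'll adopt removal and reset exposures on zona-free embryos.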